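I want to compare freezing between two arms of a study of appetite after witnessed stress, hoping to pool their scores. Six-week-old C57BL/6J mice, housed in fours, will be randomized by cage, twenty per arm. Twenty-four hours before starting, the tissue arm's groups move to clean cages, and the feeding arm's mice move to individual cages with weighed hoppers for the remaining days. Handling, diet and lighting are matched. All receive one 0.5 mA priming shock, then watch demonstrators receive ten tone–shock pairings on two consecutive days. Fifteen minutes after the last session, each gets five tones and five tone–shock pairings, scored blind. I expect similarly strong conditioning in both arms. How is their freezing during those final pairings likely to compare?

The arms share strain, age, handling, diet, lighting and shock schedule, and scoring is blind, so none of these should separate them. Both move to clean cages at the same time, which matches cage novelty. Randomizing by cage leaves five independent units per arm, which limits precision but introduces no systematic difference.

The move itself is not equivalent, however. The tissue mice keep their cagemates, whereas the feeding mice lose theirs. Individual housing is there to measure intake, but it is also a social manipulation, applied to adolescent animals and completely confounded with arm.

One could argue that it is too brief to matter. Yet by the final test, the feeding mice will have been alone for at least two days, spanning the priming shock, both witnessing sessions and the night between them. That is ample time for separation to alter arousal and stress responses. The task is also social, since it depends on responding to another mouse's distress. Grouped observers return to companions who may buffer or transmit stress, while isolated observers recover alone. The final test follows just fifteen minutes after witnessing, so any difference in state is likely to carry into it.

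The five direct pairings might drive both arms to a common ceiling and hide such a difference. That cannot be relied on, because the early pairings reflect prior learning and sensitization, and convergence at a ceiling would not show that the arms had conditioned alike. Statistical adjustment offers no rescue either, as housing and arm cannot be separated.

I would expect both arms to freeze more across the pairings, but there is a substantial risk that they do so at different levels. Loss of social buffering could raise freezing in the feeding arm, while isolation-induced agitation or weaker observational learning could lower it. The stated facts do not settle the direction, and a nonsignificant comparison with five cages per arm would be weak evidence of equivalence.

I would not approve pooling under the present design. Since individual intake requires individual cages, I recommend housing the tissue arm singly on the same schedule, with identical hoppers. Similar freezing would then be a reasonable expectation, and the pooled scores would describe witnessed stress in singly housed mice.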